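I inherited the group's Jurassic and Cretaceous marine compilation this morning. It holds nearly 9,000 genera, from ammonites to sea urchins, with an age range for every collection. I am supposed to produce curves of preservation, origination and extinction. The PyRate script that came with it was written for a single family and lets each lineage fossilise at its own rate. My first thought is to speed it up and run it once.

Speeding it up means Gibbs sampling, so I have to delete -mG from that script. I would like to keep lineage differences, but the combination can converge falsely. My one run could have a beautiful trace while another settled on quite different preservation rates. Nobody has established the error's size or direction, so I could not adjust for it. With -mG gone, Gibbs should almost reproduce Metropolis-Hastings, and I can test that on the sea urchins.

I will add Triassic and Paleogene records as buffers and make ten replicates, drawing one age per collection. After -PPmodeltest, I will place any shifts at stage boundaries and use -pP 1.5 0. Each run gets 10 million iterations with 10% burn-in, and more until every effective sample size clears 200.

The step I must not skip is plotting all ten preservation curves together before pooling. Wide gaps would call for independent chains on identical ages. Once they agree, I can send the -ginput times to LiteRate for sharper diversification curves. My write-up must admit that lineage differences in preservation were ignored.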